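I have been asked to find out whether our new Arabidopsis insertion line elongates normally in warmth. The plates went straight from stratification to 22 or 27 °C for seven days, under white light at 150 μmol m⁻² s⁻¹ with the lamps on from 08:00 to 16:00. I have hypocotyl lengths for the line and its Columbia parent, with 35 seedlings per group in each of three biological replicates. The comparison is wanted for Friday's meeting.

I should keep these conditions and analyze the lengths as usual. Bright white light can nearly erase the warm response when seedlings are warmed from germination in long days or continuous light. These plates had eight-hour days, in which Columbia can roughly triple its length even at 150, so I have no reason to dim the lamps or add cool pre-growth. For each genotype and replicate, I will calculate 100 × (L27 − L22)/L22 from mean lengths, divide the line's increase by Columbia's, and report the absolute lengths alongside.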